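To gauge how accessory proteins make a sodium channel briefly conduct again after a pulse, electrophysiologists lower the voltage and watch for a "resurgent" current. In the channel Nav1.9, a slower current follows even without those proteins, probably as channels recover and reopen. Simply recording the maximum can mistake one for the other.

The difficulty extends well beyond nerves. When two processes push a reading in the same direction, crediting it all to one makes that one seem too big.

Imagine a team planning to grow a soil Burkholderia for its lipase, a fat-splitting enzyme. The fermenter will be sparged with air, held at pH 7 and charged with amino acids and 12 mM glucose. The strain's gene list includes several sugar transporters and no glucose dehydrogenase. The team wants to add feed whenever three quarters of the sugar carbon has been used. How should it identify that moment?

A glucose sensor is the natural choice, but its falling reading, like the maximum current, can have two authors. One is consumption. The other is oxidation to gluconate, which keeps all six carbons in the broth while escaping the sensor. The team would feed too soon, piling fresh sugar onto unused food. And whereas the two currents can be told apart by timing, these processes can overlap.

The gene list offers no assurance, because Burkholderia with no recognized glucose dehydrogenase can still convert most of its glucose and return to the gluconate later. How much this strain converts in a fermenter has to be measured. The team should assay both compounds enzymatically in the starting medium and in frequent cell-free samples, adding in 2-ketogluconate if any appears. The first feed is due when their combined concentration falls from 12 mM to 3 mM.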